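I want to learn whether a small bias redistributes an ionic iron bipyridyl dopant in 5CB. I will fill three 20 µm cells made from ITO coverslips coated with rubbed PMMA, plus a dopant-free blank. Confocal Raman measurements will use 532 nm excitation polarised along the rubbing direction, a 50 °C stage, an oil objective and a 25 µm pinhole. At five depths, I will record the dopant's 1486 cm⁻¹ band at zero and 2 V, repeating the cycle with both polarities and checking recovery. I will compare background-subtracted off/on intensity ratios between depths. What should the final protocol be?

In nematic 5CB, 2 V could turn the director and change polarised Raman intensities with depth without moving any dopant. At 50 °C, though, I am about 15 degrees above the clearing point, so that should not happen. My reservation is that the oil objective draws heat through a thin coverslip, leaving the observed spot cooler than the stage. A drop that large is uncertain but plausible.

The more basic constraint is how much charge the cell can accept. If the PMMA insulates, ions move only until they screen the field. Assuming 50 nm coatings, 2 V stores about 50 nC/cm², equivalent to roughly 0.3 pmol/cm² of a divalent ion. A 1 mM solution across 20 µm holds 2,000 pmol/cm². At anything like that loading, the displaced fraction would be tiny and confined to layers far thinner than my focus. Waiting longer would not increase it, and diluting enough to matter would probably cost me the signal. A large change would therefore suggest leakage and electrode reactions. Oxidising the iron would weaken its resonance at 532 nm, which could mimic depletion and even reverse with polarity.

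Fixed losses with depth should cancel in the off/on ratios, and oil matches isotropic 5CB reasonably well. Photobleaching should show up as failed recovery, while the blank covers host bands near 1486 cm⁻¹. None of these needs anything extra.

I will keep the planned cells, depths and polarity cycles, first confirming that the spot stays dark between crossed polarisers with the oiled objective in contact and warming it if necessary. I will also log current during each bias step and compare the integrated charge with the amount of dopant apparently moved. Flat ratios will mean no resolvable bulk redistribution, while changes accompanied by sustained current will be reported as possibly electrochemical.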